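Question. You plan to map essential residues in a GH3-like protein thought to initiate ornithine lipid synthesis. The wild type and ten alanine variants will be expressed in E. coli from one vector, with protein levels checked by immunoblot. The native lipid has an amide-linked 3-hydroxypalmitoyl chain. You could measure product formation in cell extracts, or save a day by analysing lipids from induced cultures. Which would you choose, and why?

Model answer. The quicker route leaves one reactant outside the experimenter's control. When that reactant runs short, good and bad catalysts can give the same empty result, and a comparison based on loss of signal has no signal to lose.

Here the uncontrolled reactant is free fatty acid. A fully active GH3-like enzyme can form no detectable lipid in living E. coli, probably because too little is available. Wild type and variants could then all read zero despite good immunoblots, and we might wrongly abandon the protein. Nor does the finished lipid reliably tell us which acid to supply. On evidence from a single enzyme, 3-hydroxypalmitate can perform far worse than palmitate, which would again leave little room to see a defect.

I would use crude extracts, adjusted to about 1.5 mg/mL protein. Each 200 µL reaction would receive 100 µL extract, Tris at pH 8, 5–10 mM ATP, 10 mM MgCl₂, 35 µM radiolabelled ornithine and fatty acid dispersed by sonication with Triton X-100. After 30–60 minutes at 30°C, I would extract the products for thin-layer chromatography. I would first test wild type and empty vector with each acid separately, then compare the variants using whichever gives the clearer signal.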